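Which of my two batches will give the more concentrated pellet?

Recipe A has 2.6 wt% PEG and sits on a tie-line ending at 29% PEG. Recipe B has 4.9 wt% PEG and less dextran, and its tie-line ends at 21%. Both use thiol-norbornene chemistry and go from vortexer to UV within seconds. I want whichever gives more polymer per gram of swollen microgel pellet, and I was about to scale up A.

Best answer: Pellets cured straight after vortexing follow the whole mixture's PEG concentration roughly linearly, apparently because agitation partly evens out the phases. I would therefore pick B. A's higher endpoint describes an equilibrium your droplets probably haven't reached.

Expect a smaller gain than the nearly twofold difference in PEG suggests. Give both tubes the same brief delay, as lengthy standing raises polymer content. This pattern rests on few formulations, so before scaling up, wash, swell and pack a little of each identically, then compare thermogravimetric loss at about 350–425 °C divided by wet mass.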